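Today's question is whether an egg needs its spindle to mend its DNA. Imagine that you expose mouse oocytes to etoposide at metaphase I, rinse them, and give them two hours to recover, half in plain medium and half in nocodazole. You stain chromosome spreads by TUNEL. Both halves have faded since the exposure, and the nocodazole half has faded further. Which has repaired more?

Most of us would pick the dimmer group, but that assumes breaks are equally easy to label in both. When damaged bivalents recover without microtubules, they lose their cross shape and their orderly cohesin and condensin. The labelling enzyme probably struggles to get in, although that has not been measured directly. So the oocytes that look best can still be full of breaks.

Wouldn't your controls warn you? Nocodazole by itself leaves the chromosomes looking normal, and freshly damaged oocytes still light up in it. The trouble takes damage and recovery without a spindle together, so that is the group you must examine.

Score its spreads for cruciform bivalents and normal SMC3 and SMC4 axes. If structure differs from normal recovery, distrust the brightness comparison. Then run comets on sibling oocytes, since lysis removes the access problem. For each assay and replicate, work out the fraction remaining, (recovered − undamaged)/(freshly damaged − undamaged). Say "better repair" only if the comets agree. Faint, disorganised chromosomes alongside lasting tails mean that TUNEL missed damage.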